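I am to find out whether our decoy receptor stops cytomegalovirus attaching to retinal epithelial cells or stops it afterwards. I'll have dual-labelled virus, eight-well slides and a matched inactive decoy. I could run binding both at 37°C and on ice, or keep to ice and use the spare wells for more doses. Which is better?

Nonspecific coating by added protein is the obvious worry, but the inactive decoy controls for that. What bothers me more is that the second design watches only an easy first step. A system can clear a low hurdle and fall at the next, so stopping early exaggerates its success. Hormone-deficient fly larvae fed cholesterol can manage one moult and then stall, and calling that rescue puts their defect in the wrong place.

My low hurdle is sticking to cold cells, probably through heparan sulfate. If the decoy prevents only firm receptor binding, every dose might look harmless to attachment, and I would blame penetration for everything.

So I'll use both temperatures, because unchanged cold binding can conceal a halving of particles retained at 37°C. That rests on one decoy, so I must measure mine. Warm wells get virus for 20 minutes, then medium with the same treatment for 100 minutes before fixation. I'll count every particle without protease stripping, and score envelope-free capsids separately for penetration. I'll write "post-attachment" only if the warm total holds up too.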